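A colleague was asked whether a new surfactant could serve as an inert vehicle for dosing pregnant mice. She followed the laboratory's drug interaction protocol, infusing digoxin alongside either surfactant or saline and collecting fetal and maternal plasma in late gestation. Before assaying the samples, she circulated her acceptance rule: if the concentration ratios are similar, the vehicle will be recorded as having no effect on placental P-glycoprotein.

Digoxin is the customary interaction probe, but here it could pass a vehicle that disables much of the pump. The mouse transporter is sandwiched between two syncytial layers, and their connecting gap junctions seem to let narrow, poorly permeable molecules avoid it. Excellent sensitivity in brain or cell assays therefore does not carry over.

She should repeat the work with paclitaxel, whose bulk and lipophilicity favour the guarded membrane route. Near term, abolishing efflux raises its ratio severalfold, while digoxin's hardly shifts. A sensible starting regimen is 3 µg/h subcutaneously over 48 hours, ending on day 17.5, with steady state confirmed and an assay reaching 0.2 ng/mL.

Binding also needs attention, since paclitaxel is heavily protein bound and surfactants can change its free fraction. She should run equilibrium dialysis on maternal and fetal plasma from both arms, multiply each concentration by its own free fraction, and only then form the ratios.

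Direct proof of the junctional route is lacking. A knockout or established inhibitor arm would show whether her assay can detect lost activity.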